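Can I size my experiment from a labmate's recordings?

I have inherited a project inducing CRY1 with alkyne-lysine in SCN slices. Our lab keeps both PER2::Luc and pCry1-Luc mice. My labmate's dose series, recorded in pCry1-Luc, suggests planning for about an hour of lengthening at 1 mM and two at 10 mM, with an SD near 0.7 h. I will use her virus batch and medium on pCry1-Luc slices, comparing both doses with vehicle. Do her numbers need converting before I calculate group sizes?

A period response belongs to the mouse line in which it was measured, because a reporter can alter the clock it reports. PER2::Luc attaches luciferase to a binding partner of CRY1, and SCN from that line appears to respond less to CRY1 induction. Someone carrying estimates from it into pCry1-Luc should anticipate up to about double the lengthening at high doses, plus activity at a dose that had seemed inert. Support for that is still narrow, and the mechanism is unproven.

Your labmate, though, recorded in pCry1-Luc, and so will you. PER2 is native in both experiments, and the tissue, virus and medium match. Use her numbers without conversion. Adding an allowance for the reporter would inflate your expected effect and leave you short of slices.

First, base the calculation on the smaller effect you need to detect, which is the one at 1 mM. As with any preliminary estimate, it is sensible to shade it down a little, say to 0.8 h.

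Second, calculate the group size. Two comparisons with vehicle at 80% power require about 19 × (SD/effect)² + 1 slices each. Here that is 19 × (0.7/0.8)² + 1, which rounds up to 16.

Third, prepare about a quarter more at 10 mM, so 20, because strong induction damps the rhythm and some traces may become impossible to fit. A middle dose is useful insurance. Decide your exclusion rule beforehand and state how many slices it removes.

Finally, subtract each slice's baseline period from its treated period and compare those changes with vehicle. Make the ordinary checks that the slowing holds for several cycles, goes away when you wash out the inducer, and is visible in a second readout such as calcium.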